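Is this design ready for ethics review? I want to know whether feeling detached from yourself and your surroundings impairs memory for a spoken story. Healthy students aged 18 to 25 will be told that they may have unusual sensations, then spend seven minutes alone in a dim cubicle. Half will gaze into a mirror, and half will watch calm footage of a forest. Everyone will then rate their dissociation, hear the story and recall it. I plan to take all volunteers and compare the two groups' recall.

Your forest group will be watching a nature video alone in dim light, and that is itself dissociating. It raises depersonalization/derealization (DPDR) in people with average or high trait dissociation, and it raises absorption at every trait level. Since you are taking all volunteers, you could end up comparing two detached groups and missing a real effect on memory.

Passive, immersed staring may be the cause, but so might sitting unoccupied in the gloom, so don't count on a blank screen as a fix. Do this instead.

1. Give the controls a factual article, such as a magazine feature on architecture. Match the mirror group's cubicle, lighting, warning and seven minutes. Reading produces no detectable DPDR rise at any trait level.

2. Collect trait dissociation scores on an earlier day, so that the session cannot color the answers.

3. Have both groups rate DPDR and absorption separately, before and after the seven minutes. Reading still raises absorption in average and high dissociators, so it is not an inert baseline for that outcome.

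4. Calculate each person's after-minus-before change, and examine the control group's own change at low, average and high trait levels. Recruit enough people to do so. Your arms are separated if DPDR rises more with the mirror than with reading, including among high dissociators.

5. Before the main experiment, pilot reading, video and mirror gazing in your own cubicle with your own script. Include enough average and high dissociators to detect a rise.

If both controls raise DPDR in the pilot, revisit the room and the warning. If the mirror clearly raises it while both controls stay near baseline, the footage may do for DPDR. If video raises it more than reading does, or you can't tell, use reading. Submit the application with the article as your planned control and the pilot included.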